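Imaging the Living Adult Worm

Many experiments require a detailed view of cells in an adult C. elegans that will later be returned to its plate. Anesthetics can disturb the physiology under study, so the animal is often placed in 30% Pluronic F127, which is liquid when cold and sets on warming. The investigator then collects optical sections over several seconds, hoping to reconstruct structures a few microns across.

A set gel does not hold an adult, which crawls around 120 µm in five seconds. Restraint also requires substantial friction against glass. Light compression with 40 µm spacers leaves roughly a fifth of that movement, whereas reaching 1–2 µm takes flattening to half the body diameter or slightly less. For adults 60–80 µm wide, suspend 30 µm polystyrene beads in cold F127 and press until the coverslip rests on a single layer. Ten minutes of this is well tolerated. Experience differs among laboratories, so test your mount with a short time-lapse.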